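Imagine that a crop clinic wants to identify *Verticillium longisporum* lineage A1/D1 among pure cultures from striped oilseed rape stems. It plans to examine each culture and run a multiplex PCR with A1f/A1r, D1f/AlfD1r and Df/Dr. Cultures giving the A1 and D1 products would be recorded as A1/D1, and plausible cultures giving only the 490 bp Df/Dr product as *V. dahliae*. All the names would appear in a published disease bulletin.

**1. Which of the proposed calls is unsafe, and why?**

The *V. dahliae* call is unsafe. The multiplex is a workable test for A1/D1, but it does not exclude *Gibellulopsis*. Pure-culture DNA from *G. nigrescens* can give the 490 bp Df/Dr band, so appearance and PCR can both mislead. This is known from one laboratory using the published cycling protocol, and the cause is unresolved. Evidence that A1/D1 also gives this band is much thinner, so the clinic should check that possibility with an authenticated A1/D1 strain.

**2. How can the clinic find out how its own screen behaves?**

It should prepare fresh DNA from two or three authenticated *G. nigrescens* isolates and test it both at the highest routine template amount and diluted tenfold. The run also needs *V. dahliae*, extraction blanks and no-template controls.

Any unexpected band should be sequenced. If it reads as *V. dahliae*, contamination is suggested, and staff should decontaminate, repurify and re-extract. If it reads as *Gibellulopsis*, the primers are cross-priming, and higher stringency is the first thing to try. Known *G. nigrescens* DNA then belongs in every screening run.

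**3. How should names be confirmed, and for which cultures?**

ITS is amplified with ITS1/ITS4 in a 20 µL reaction holding 0.5 µM of each primer, 2 mM MgCl₂ and 5 µL of template diluted 1:49. The product is Sanger-sequenced, with unusable reads repeated. Sequences are aligned with trusted references, trimmed to equal length and used to build a tree rooted on *G. nigrescens* NR_149327. The tree separates the genera, while the A1 and D1 products support the lineage call. The top BLAST hit is no substitute, because it can label *V. dahliae* as *V. longisporum*.

As long as any *G. nigrescens* control amplifies, every Df/Dr-positive unknown needs ITS. If only *V. dahliae* gives that band, sequencing can be limited to atypical cultures and names to be published, deposited or acted on. The bulletin is a publication, so the clinic should sequence every culture it names there.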